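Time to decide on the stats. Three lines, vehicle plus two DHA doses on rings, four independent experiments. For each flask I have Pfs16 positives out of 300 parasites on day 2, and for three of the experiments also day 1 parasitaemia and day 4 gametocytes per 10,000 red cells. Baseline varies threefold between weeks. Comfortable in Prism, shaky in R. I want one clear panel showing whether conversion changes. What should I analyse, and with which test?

Analyse day 4 gametocytaemia divided by day 1 parasitaemia, using the three complete experiments. For example, 20 gametocytes per 10,000 red cells from 2% parasitaemia is 10% conversion. This is safer than the day 2 Pfs16 fraction, which can rise after DHA on rings without extra gametocytes developing, possibly because the drug switches on the marker. The calculation assumes day 1 precedes reinvasion and asexual multiplication was blocked. If that count includes dead rings, a decrease could reflect killing, while a shrinking denominator can raise the rate, so report gametocytaemia too.

Log-transform the values, since your baseline varies by multiples. In Prism, use a Grouped table with lines as rows, treatments as columns and experiments as subcolumns. Run a repeated-measures two-way ANOVA, matching both factors if the lines ran together, or treatment alone otherwise. Follow with Dunnett's test of each dose against vehicle within each line. Matching handles the weekly baseline, so you don't need R. Average any replicate flasks first, and if there are zeros, add 0.5 to every gametocyte count.

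For the panel, plot fold change over matched vehicle on a log2 axis, grouped by line, showing all three points, the geometric mean, its 95% confidence interval and a line at 1. Test the logged conversion values rather than these normalised ones.

Put all four Pfs16 experiments in the supplement, analysed likewise and labelled "Pfs16-positive parasites". If only Pfs16 rises, report increased marker positivity without demonstrated conversion. With three experiments, a wide interval spanning 1 means inconclusive, so report the intervals alongside the P values.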